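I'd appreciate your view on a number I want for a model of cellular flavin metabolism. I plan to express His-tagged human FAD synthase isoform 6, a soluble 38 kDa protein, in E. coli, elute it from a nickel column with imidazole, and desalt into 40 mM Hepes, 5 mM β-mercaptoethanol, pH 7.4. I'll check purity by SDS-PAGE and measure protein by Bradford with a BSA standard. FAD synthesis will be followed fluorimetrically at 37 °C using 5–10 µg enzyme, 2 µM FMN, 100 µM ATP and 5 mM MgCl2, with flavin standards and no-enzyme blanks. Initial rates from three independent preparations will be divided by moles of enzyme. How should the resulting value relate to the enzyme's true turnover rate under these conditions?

FAD fluoresces roughly a tenth as strongly as FMN because its adenine quenches the flavin ring. With standards for both, the initial fall in fluorescence converts directly to FAD formed, while your blanks account for bleaching and drift. The denominator comes from protein mass, with 5–10 µg corresponding to about 0.13–0.26 nmol of enzyme.

Bradford colour depends on amino acid composition, so a BSA standard could bias all three preparations alike. A severalfold error, however, would generally require an unusual protein or an interfering buffer. Yours is a soluble protein of ordinary size, desalted into a compatible, detergent-free buffer. A rough allowance is a few tens of percent, which is small beside the usual uncertainty in cellular enzyme abundance.

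Provided the gel shows essentially one band, your value should be a good estimate of the true turnover rate under these conditions. Report the mean and standard deviation of the three preparations, and enter it in your model as turnover at 2 µM FMN, 100 µM ATP, 5 mM MgCl2 and 37 °C.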